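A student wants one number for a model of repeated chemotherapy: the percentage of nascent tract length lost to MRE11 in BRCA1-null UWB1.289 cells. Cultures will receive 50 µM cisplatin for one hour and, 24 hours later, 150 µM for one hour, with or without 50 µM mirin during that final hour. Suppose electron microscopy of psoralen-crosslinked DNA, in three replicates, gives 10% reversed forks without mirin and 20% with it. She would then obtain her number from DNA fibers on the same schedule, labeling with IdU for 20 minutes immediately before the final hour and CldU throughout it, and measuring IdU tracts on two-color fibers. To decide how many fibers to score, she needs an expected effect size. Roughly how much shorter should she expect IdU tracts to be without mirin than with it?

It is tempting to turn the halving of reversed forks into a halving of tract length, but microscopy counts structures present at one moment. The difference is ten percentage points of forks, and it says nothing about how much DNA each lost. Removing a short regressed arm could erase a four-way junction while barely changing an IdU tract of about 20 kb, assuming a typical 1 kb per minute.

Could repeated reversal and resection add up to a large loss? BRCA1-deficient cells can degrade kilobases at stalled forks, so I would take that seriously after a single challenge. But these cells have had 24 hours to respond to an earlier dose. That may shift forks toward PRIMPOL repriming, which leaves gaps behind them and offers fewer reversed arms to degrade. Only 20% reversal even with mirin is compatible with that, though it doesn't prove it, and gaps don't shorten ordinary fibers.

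The awkward observation for that account is the doubling with mirin. If few arms are being degraded, the drug must be raising reversal some other way. That is conceivable, because MRE11 also processes gaps behind forks, but I cannot get from conceivable to a forecast with these numbers.

What decides it is a limited set of experimental findings in these cells, which I could not have inferred. A single cisplatin challenge shortens IdU tracts by roughly 30% under this labeling scheme, and mirin prevents it. With a dose the day before, the shortening disappears in a PRIMPOL-dependent way, yet mirin still increases reversed forks. Diversion from repriming toward reversal is suspected rather than demonstrated.

I would therefore expect essentially no shortening, for this line and schedule. She should set her fiber and replicate numbers from pilot variation so that the confidence interval can exclude a loss of, say, 10%. Running the single challenge with and without mirin alongside will show that she can detect degradation when it occurs. Her model then gets an estimate near zero with an upper bound, which excludes extensive degradation while leaving short resection possible.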